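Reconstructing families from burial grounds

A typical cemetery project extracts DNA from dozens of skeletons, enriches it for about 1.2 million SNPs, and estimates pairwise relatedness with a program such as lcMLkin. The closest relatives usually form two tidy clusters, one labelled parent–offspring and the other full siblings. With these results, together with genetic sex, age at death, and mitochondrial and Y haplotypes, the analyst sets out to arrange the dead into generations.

Parent and child share one chromosome copy throughout the autosomes, whereas siblings share zero, one or two in long stretches. Check this pattern routinely before assigning generations, because lcMLkin can cluster a parent and child with siblings even above 500,000 SNPs each. How often is unknown.

At that coverage, impute with GLIMPSE and run ancIBD, expecting nearly complete sharing for parent and child and roughly three quarters for siblings. Also plot windowed pseudo-haploid mismatch rates. If unrelated pairs average b, parent and child stay near 0.75b, while siblings move among 0.5b, 0.75b and b. Agreeing checks override the cluster. Otherwise, leave the type unresolved.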